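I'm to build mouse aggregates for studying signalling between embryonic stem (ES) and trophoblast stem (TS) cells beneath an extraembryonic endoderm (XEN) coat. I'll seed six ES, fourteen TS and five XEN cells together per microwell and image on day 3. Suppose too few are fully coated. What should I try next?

I'd reach for more XEN, but that increases one of two users of a fixed surface, and one user's gain tends to be the other's loss. Pathway enzymes anchored together on yeast fat droplets can yield less than the best one alone, probably through crowding. My surface is the ES cluster, so a better coat could cost me the boundary I'm studying.

XEN binds ES more strongly than TS does. With adhesion unchanged, going from five cells to ten can wrap ES early and shut TS out. Labs' results are mixed, so I'll check by varying only XEN, from four to ten, and staining all three lineages on days 1 and 3. I'll choose a dose that preserves ES–TS contact and covers both compartments by day 3.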